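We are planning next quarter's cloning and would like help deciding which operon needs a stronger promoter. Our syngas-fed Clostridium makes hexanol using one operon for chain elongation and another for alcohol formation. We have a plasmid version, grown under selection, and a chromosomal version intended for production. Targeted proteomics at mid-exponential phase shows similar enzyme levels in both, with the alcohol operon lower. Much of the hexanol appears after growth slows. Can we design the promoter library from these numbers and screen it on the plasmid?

Measure both strains in early stationary phase before ordering the library. Your choice of operon depends on which enzymes are scarce while hexanol is being made, and your data precede much of that period. Strains that agree during growth can diverge afterward, with plasmid expression dropping even under selection. You could strengthen the wrong operon, or correct a weakness that disappears on integration.

1. Track density, pH and hexanol for both strains in the intended vessel to find where each stops growing.
2. Run triplicates with matching pH regimes and, where resistance permits, matching antibiotic exposure. Harvest at the start of each plateau, with gas available and density not yet falling. Add an early exponential harvest if affordable, but give the late one priority.
3. Take 15–50 mL, using larger volumes for dilute cultures. Chill and pellet for 10 minutes at 4,000 × g and 4 °C. Keep the cells at −80 °C and assay the supernatant.
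4. Determine nanograms of each enzyme per microgram of soluble protein against peptide standards. Calculate operon and pathway totals. A native carbon-fixation enzyme provides context, although it may shift too.
5. With paired harvests, calculate retention = late abundance / early abundance for each operon. A result well under one shows fading. Investigate low expression for plasmid loss or deletions.

Then choose the target from the late profile of the chromosomal strain. An operon that remains weak there is a reasonable candidate, although low abundance does not prove that it limits production. If only the plasmid version fades, a plasmid screen may be a poor guide to your production strain. In either case, retest shortlisted promoters after integration.

There is only limited, correlative evidence that late abundance predicts output, so accept or reject each redesign on its final hexanol titer.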